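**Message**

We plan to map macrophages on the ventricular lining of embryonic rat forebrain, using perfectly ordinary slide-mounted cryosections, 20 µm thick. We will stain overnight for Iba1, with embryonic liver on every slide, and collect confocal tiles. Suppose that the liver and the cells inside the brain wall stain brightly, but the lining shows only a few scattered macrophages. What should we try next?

**Reply**

Most people would blame the antibody, but bright cells in the wall and liver would argue against that.

I would look at the fact that your targets are stuck to an outer face, and are first inspected after many solution changes. An attachment that is adequate in one setting can fail in the next, and departure is easily misread as absence or damage. Enzymes held on mineral particles by a peptide can leach off after weak crosslinking, so the particles lose activity although the enzyme still works.

Your lining corresponds to the particle, and you may be counting only what stayed on it. In mouse embryos, cryosections lose surface macrophages and heap them on the glass. I suspect the same in rats, which would make a well-populated surface seem nearly empty, but that needs testing.

Try the method that keeps mouse cells close to their living density and position. Embed the brain in agarose with the ventricles unopened, and cut vibratome slices about 500 µm thick. Cover each with fresh agarose before immunostaining. Start with 2–3% low-melting agarose near 37°C and antibody incubations of one to three days. Compare evenly stained regions, away from the cut faces, with cryosections from littermates. If handling is responsible, the covered slices should show more attached cells per area and fewer loose clumps.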